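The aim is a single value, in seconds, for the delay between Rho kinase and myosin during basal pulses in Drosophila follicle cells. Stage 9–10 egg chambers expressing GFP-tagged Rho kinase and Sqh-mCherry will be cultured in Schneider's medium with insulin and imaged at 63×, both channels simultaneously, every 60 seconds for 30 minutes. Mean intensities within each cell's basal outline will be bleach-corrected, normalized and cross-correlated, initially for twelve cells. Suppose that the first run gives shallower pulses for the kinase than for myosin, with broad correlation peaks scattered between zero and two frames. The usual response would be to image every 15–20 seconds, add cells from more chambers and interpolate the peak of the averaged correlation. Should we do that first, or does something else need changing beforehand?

Basal pulses typically recur every six or seven minutes, so 60 second frames resolve the oscillation, but 30 minutes holds only four or five cycles. Smooth oscillations give broad correlation peaks however fast I image. A delay near one minute could therefore easily scatter between zero and two frames, and the scatter alone doesn't suggest a fault.

Cross-correlation gives a true delay when one trace is a shifted, scaled copy of the other. Do the shallower kinase pulses violate that? A large diffuse pool or constant background would reduce their relative depth, but neither moves the peak after mean subtraction and scaling. Myosin could also integrate the kinase signal, making the lag depend on pulse period. Within these stages and one culture condition, though, an average lag remains meaningful, provided I describe it as a lag in accumulation, since GFP doesn't report kinase activity.

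Slower mCherry maturation would matter for an expression reporter, but these pulses recruit protein that is already fluorescent. Simultaneous acquisition removes any timing offset between channels. It does allow GFP emission into the red channel, which could pull the peak toward zero. Nothing here shows that happening, and it is cheap to test.

The outline also differs from a fixed measuring window because it contracts, potentially raising both mean intensities together. Basal area changes are typically modest compared with myosin pulses, so I doubt this dominates. It could matter more for the shallow kinase signal, but I can address that in the same movies, so it gives me no reason to postpone acquisition.

I'm fairly confident that the usual response is right. I would image every 15 to 20 seconds, add chambers and interpolate the averaged peak, reporting the lag with an interval bootstrapped over chambers. Alongside that, I would image a GFP-only chamber to measure bleed-through and confirm that background-subtracted integrated intensities give a similar lag.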